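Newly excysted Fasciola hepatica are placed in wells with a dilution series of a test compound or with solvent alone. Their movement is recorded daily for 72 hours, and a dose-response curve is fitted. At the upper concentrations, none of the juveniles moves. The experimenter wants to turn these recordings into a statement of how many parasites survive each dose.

Report the curve as motility inhibition, and measure survival separately with a live/dead stain.

The reason lies in what produces a still well. Every juvenile is moving, paralysed or dead, so:

motionless fraction = paralysed fraction + dead fraction.

The recording gives only the sum. When that sum is 1, survival can lie anywhere from 0 to 100%. Potency cannot supply the missing term, because juveniles can stay immobile but alive for days at about a thousand times the motility IC50.

Membrane integrity and enzyme activity can separate the two terms:

1. Straight after the last recording, wash the same flukes three times in phosphate-buffered saline at 37°C.
2. Incubate with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in darkness, then image both channels.
3. Confirm that solvent controls are green and killed controls are red.
4. Score green-only flukes as viable and red-only flukes as dead, listing ambiguous ones separately.

Percentage viability is 100 × viable / examined. Without this measurement, survival is "not determined".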